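Staining for the surface protein CD115 is meant to pick out macrophages among cells washed from a mouse's abdominal cavity. Some apparent dendritic cells there carry it too, so the macrophage count grows at their expense. In resting mice, a second stain, for RELMα, helps divide the mixed group.

Genome mappers similarly follow the protein MPP8 to locate a silencing complex called HUSH. But MPP8 also sits on chromosomes without HUSH, and its signal can climb where the complex is disappearing. Only measuring a defining subunit, TASOR, reveals the loss.

In each case, a label has several owners, and one receives all the credit.

**Worked case**

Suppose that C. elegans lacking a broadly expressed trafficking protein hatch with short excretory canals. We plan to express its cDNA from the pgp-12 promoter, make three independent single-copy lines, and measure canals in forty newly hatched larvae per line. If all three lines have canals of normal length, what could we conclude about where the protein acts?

The claim about location rests on one identifier, and an identifier is known to be exclusive only where someone has looked. Here the promoter corresponds to CD115 or MPP8, and the excretory cell to their presumed owner. Canals start growing before hatching, so any other embryonic cell using the promoter could contribute, biasing us toward cell autonomy. All three lines would share that bias. Unlike a mixed cell count, moreover, a rescue cannot be divided up afterwards with a second stain.

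Reporters for pgp-12, and for glt-3, do show expression in other embryonic tissues, although whether this produces false rescue is unknown. Report the result as consistent with autonomy. To go further, image your exact fragment's reporter in whole embryos, and repeat the rescue using the 785 bp upstream of the T28H11.8 start codon. Its expression is detected only in the excretory cell, from the threefold stage onward. Success would support autonomy, whereas failure might only mean that expression began too late.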